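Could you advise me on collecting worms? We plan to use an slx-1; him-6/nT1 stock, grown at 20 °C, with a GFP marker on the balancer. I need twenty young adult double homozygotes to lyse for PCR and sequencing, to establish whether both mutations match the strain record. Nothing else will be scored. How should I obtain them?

You would be taking homozygotes from balanced parents, and a parent's balancer can sometimes influence results in offspring that lack it. This very genotype is an example: derived from nT1, it gives no viable progeny, whereas derived from hT2 it gives about 15–20%, for unknown reasons. That misleads anyone whose conclusion rests on whether the eggs hatch.

Yours rests on the DNA of the adults themselves. They grow up from the nT1 stock, and their eggs could all die without changing which alleles you read. Rebuilding over hT2 matters for measuring viability, and would add nothing to this job.

Use the stock you have. Pick twenty non-green L4 hermaphrodites from green mothers, let them mature overnight, and lyse them. Amplify both loci alongside wild-type DNA, and compare the sequences with the record.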